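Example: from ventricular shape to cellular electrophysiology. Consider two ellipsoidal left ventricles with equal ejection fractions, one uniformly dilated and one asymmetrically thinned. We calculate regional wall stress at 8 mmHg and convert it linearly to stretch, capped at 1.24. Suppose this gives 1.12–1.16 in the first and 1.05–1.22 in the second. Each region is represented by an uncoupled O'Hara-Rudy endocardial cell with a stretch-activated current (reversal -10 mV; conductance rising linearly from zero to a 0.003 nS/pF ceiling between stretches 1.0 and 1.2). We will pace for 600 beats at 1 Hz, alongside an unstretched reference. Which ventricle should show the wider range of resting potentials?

The added current is inward at rest, so greater conductance means greater depolarization. The uniform ventricle spans 0.0018–0.0024 nS/pF, while the asymmetric one spans 0.00075–0.003 nS/pF, with its most stretched region at the ceiling.

The true ceiling is uncertain, but could another value change the ranking? Changing it rescales both intervals equally, and the asymmetric interval still encloses the uniform one. The voltage spreads would change in size but keep their order.

Because this current is small relative to the restoring capacity of IK1, the response is nearly linear. The asymmetrically thinned ventricle should therefore show the wider range, roughly 1 mV against 0.3 mV, or about fourfold.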